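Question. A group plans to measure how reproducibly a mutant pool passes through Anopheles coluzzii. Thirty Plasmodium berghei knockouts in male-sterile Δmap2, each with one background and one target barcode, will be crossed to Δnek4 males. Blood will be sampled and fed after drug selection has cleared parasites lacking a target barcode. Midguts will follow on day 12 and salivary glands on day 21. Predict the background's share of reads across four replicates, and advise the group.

Model answer. Leftover untransfected parasites would ordinarily be the worry, since they add only background reads, but selection will have removed them.

The less obvious assumption is that a mutation introduced for one purpose is otherwise silent. Biological activities draw on common structures, so eliminating one frequently disturbs another. Acidic substitutions that inactivate a secreted protein's export motif can, in cell-free translation, also stop a sugar being added next door, possibly because the site becomes harder to recognise.

Here the deletion is intended to prevent male fertility. Inheritance predicts 50% everywhere only if it has no effect after fertilization, which blood growth cannot establish. Otherwise, the group would mistake the line's own instability for poor reproducibility of mosquito passage in general.

With Δmap2, they should expect a tight 50% in blood and a reduced, highly variable share in both oocysts and gland sporozoites. Defective sporozoite development is the suspected reason. The limited evidence supports that direction but no particular value.

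They should use Δhap2 and pilot it through to glands. For each replicate and stage, they should calculate background reads divided by background plus target reads, taking blood as the benchmark for scatter. A falling or erratic share calls for a different female line before any reproducibility estimate is reported.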